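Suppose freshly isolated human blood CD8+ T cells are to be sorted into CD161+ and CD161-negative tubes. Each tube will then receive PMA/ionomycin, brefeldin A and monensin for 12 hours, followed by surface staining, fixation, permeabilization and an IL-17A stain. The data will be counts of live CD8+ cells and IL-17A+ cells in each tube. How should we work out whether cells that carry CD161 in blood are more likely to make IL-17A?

Each cell contributes two facts to the answer, its starting CD161 status and its final IL-17A status. The calculation follows from when each is recorded.

In an unsorted culture, both would be read at the end. Twelve hours of this stimulation reduces the fraction of CD8+ T cells with detectable surface CD161, so a producer that read negative might have begun positive. That design would call for comparing CD161 staining before fixation and after permeabilization.

Here the sorter records CD161 status before any stimulant is added. A cell remains in its tube whatever later happens to its surface signal, and so the tube label supplies the first fact. The cytokine stain supplies the second.

It follows that, for each tube, the percentage of producers is 100 × (live IL-17A+ CD8+ cells) / (all live CD8+ cells). No CD161 measurement made after culture appears in either term.

Check sort purity as you normally would, stain in the planned order, and compare the two tubes' percentages within each donor.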